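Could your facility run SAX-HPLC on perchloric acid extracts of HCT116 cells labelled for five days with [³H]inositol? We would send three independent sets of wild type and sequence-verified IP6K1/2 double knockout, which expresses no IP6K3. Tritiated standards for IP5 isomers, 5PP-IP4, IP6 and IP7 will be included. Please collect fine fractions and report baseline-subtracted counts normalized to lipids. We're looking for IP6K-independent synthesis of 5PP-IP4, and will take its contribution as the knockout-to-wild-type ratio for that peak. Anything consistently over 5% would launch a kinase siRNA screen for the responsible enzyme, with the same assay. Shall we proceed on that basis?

A sequence-verified double knockout with no IP6K3 leaves little room for residual IP6K activity. Five days of labelling should approach isotopic equilibrium, lipid normalization handles differences in material, and three independent sets will expose an erratic baseline. Acid can hydrolyse pyrophosphates, but similar fractional losses in parallel extracts should largely cancel.

How, then, could a reproducible knockout peak of 10% lead to a useless screen? The counts might belong to another molecule. Tritium identifies material derived from inositol, while SAX separates largely by charge and resolves positional isomers only in some cases. Your standards and fine fractions address confusion with IP5 and IP6, but cannot show that 5PP-IP4 separates from other PP-IP4 isomers, since none is included.

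Is such an isomer plausible here? The knockout retains its precursor pools and other inositol phosphate kinases, including the PPIP5Ks, which form pyrophosphates at position 1. Even a weak side reaction on abundant IP5 could matter beside a small wild-type peak. A species contributing a tenth of that peak could be all that remains in the knockout, passing your threshold with no 5PP-IP4 present.

The screen would not correct this mistake, because it uses the same readout. It could deliver convincing hits for synthesis of the wrong compound. Even for the right compound, the ratio would describe the remaining pool, which depends on turnover as well as synthesis.

We can proceed with the HPLC, but exceeding 5% should trigger one identification step before any screening. Have a scaled-up, unlabelled knockout extract enriched and analysed by capillary electrophoresis with mass spectrometry, spiked with stable-isotope-labelled 5PP-IP4, under conditions shown to separate it from other PP-IP4 isomers. Mass alone will not suffice, as these isomers and IP6 share a formula.

If the endogenous species migrates with the spike in amounts that account for the residual peak, launch the screen. If it migrates elsewhere, hold the screen, because the peak is then no evidence for IP6K-independent 5PP-IP4 synthesis.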